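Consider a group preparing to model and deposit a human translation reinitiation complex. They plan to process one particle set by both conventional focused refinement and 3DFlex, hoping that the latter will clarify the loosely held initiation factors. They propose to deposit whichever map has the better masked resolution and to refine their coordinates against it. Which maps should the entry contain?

An entry should contain the maps that support its model, and masked resolution alone cannot identify them. A 3DFlex reconstruction sometimes combines a normal tightly masked FSC with spurious high-resolution correlation in the unmasked curve, even while showing mobile subunits much more clearly.

Before building, the group should therefore plot both curves to Nyquist for each refinement and compare the densities. Clean unmasked curves allow them to model and deposit the better map.

A plateau or rise unique to the unmasked 3DFlex curve suggests dividing the work, which is a defensible choice rather than a demonstrated improvement on using 3DFlex throughout. They low-pass filter that map just coarser than the mobile factors' local resolution and well away from the onset, for example to 7.5 Å for factors at 6.5 Å and an onset at 4 Å. Known or predicted factor structures are fitted there, while all other building and the full refinement use the focused map. They then deposit the focused map as primary, adding the filtered 3DFlex map and both pairs of half-maps.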